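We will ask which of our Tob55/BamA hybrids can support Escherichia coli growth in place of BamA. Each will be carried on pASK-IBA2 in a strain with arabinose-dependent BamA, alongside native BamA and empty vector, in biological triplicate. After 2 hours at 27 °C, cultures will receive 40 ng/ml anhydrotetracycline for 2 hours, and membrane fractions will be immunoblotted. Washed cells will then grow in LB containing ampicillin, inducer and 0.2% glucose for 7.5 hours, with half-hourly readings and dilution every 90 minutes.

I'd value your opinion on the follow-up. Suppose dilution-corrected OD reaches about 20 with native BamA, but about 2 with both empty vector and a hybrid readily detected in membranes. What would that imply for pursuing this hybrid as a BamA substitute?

The informative detail is that the hybrid finishes level with the empty vector. Cells continue dividing for a while after the switch to glucose, using the BamA they already have, so an OD of about 2 represents growth with no replacement. Native BamA gives ten times that, or roughly 3.3 more doublings, which shows that the plasmid and induction conditions allow a clear rescue.

Overproducing a foreign membrane protein can inhibit growth, so could the hybrid be functional but toxic? Its toxicity would have to cancel its benefit almost exactly, leaving the cultures at the same density as cells that simply run out of BamA. A strongly toxic protein, already induced for 2 hours before depletion, would be expected to curtail the residual growth too and finish below the empty vector. That has not happened. A mild burden remains possible, but it would hardly erase a tenfold advantage. Toxicity is therefore an unlikely explanation for this result.

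The immunoblot also excludes a simple failure to make the protein. Its presence in a membrane fraction does not establish correct folding or association with the other Bam subunits, so the reason for failure remains open, but the practical decision is the same.

I would report that this hybrid is expressed but gives no detectable complementation under these conditions. Set it aside as a BamA substitute, and concentrate on any hybrids that grow reproducibly beyond the empty vector.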